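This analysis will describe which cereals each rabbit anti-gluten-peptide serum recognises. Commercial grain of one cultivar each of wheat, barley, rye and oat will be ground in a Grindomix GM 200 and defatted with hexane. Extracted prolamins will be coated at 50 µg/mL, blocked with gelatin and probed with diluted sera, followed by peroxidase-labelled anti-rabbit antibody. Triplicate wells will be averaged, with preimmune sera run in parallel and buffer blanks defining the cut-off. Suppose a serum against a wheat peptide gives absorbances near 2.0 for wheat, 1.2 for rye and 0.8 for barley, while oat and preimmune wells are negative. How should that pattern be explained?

Let's start with what the antibody sees. Wheat gliadins, rye secalins and barley hordeins share repeats rich in proline and glutamine, such as QQPFP, while oat avenins are more distant. A serum against a wheat peptide could easily find matching sequences in rye and barley and none in oat.

Could stray wheat in the rye and barley give the same pattern? Assuming 100 µL per well, we offer 5 µg of prolamin to plastic that holds roughly 0.3 µg. The surface fills up, so a contaminant gets only about its proportional share. Wheat at 0.1 to 1% would contribute roughly 0.3 to 3 ng, against 300 ng in the wheat well. Yet rye and barley give 60% and 40% of the wheat signal. With a roughly proportional response, we would need grossly mixed grain, which is implausible for single cultivars ground from visible kernels. Oat also goes through the same mill and extraction and stays negative, which argues against general carryover.

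Saturation could narrow that gap, because an absorbance of 2.0 may be near the assay's plateau. But for traces to explain our result, we would need a very strongly compressed response and appreciable wheat in both rye and barley, with effectively none in oat. Shared sequences explain the pattern with far fewer assumptions. Moderate compression is more plausible, and it would exaggerate the relative strength of rye and barley without changing their order. The negative preimmune and oat wells also show that general stickiness contributes little.

So we should read this as real cross-reactivity: the serum recognises its wheat target and related epitopes in rye secalins and barley hordeins, with no detectable recognition of this oat cultivar's avenins. The ranking of wheat, rye and barley probably reflects epitope abundance and fit, although the absorbance ratios are not percentages of cross-reactivity.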